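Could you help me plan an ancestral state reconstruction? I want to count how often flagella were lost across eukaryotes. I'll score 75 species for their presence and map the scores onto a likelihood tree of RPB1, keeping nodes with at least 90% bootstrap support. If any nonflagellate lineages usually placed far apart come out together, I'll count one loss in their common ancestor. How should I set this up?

Settle which nodes you can use first, because one doubtful clade could turn several losses into one. Deep RPB1 trees can unite some of their slowest sequences in an unexpected group with strong support, even after long-branch taxa are dropped. Your 90% cutoff would let that group through.

1. List every unexpected clade that affects the count.
2. For each, build trees from other genes in which its members are not unusually slow, and see whether it recurs.
3. Inspect other genes for shared derived indels or intron positions. Finding none counts only weakly against the group, while finding them in RPB1 alone leaves lateral transfer possible.
4. Retain established and independently corroborated clades, however short their branches. The shared lack of flagella cannot serve as corroboration, since its history is what you are asking about.
5. Collapse the remaining unexpected nodes, and reconstruct losses across their plausible resolutions, including the original one, which may yet be true.

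Where the count varies, publish the range and state that RPB1 leaves those relationships unresolved.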